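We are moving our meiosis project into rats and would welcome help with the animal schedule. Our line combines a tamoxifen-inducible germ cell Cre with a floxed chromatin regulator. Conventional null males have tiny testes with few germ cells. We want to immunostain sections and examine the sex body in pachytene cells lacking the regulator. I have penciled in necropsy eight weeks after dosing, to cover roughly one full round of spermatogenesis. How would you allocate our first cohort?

Spend the first cohort on collections 0, 2 and 4 days after the final dose, adding days 6 and 8 if numbers allow. Include tamoxifen-treated controls at each time.

The regulator may vanish from existing spermatocytes in days, with no division required. Your null phenotype suggests that those cells could die without successors. By eight weeks, the sex bodies available for scoring might belong almost entirely to unrecombined cells.

In stage-matched tubules, count pachytene cells per cross-section and co-stain to find the proportion lacking the regulator. The product of these values is your usable yield. Schedule the main necropsy for the first day on which a majority lack the protein while cell numbers still resemble controls. Do not delay for a cleaner knockout once numbers begin slipping, and verify protein loss in each rat.

Score zygotene cells too. If they stay negative while pachytene cells become scarcer and more often positive, suspect death or arrest.

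These intervals rest on limited mouse evidence, and rat meiosis is slower. Add later collections if numbers are stable and staining is still fading.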